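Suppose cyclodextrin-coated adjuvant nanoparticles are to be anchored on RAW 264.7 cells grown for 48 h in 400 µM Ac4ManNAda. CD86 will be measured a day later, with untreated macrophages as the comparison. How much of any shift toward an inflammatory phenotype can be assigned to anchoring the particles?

Each treatment step can contribute to the signal:

Measured CD86 = resting level + labeling effect + unanchored particle effect + anchoring effect.

Subtracting untreated cells removes only the first term. The second is large, because labeling alone brings CD86 near LPS levels, and it stays raised for at least two days after washout.

To cancel it, give one labeled batch uncoated, cyclodextrin-coated or amantadine-preblocked coated particles. Check tag and sugar separately with particle-free amantadine and ManNAc treatments. Assign to anchoring only the rise above uncoated particles that blocking removes.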